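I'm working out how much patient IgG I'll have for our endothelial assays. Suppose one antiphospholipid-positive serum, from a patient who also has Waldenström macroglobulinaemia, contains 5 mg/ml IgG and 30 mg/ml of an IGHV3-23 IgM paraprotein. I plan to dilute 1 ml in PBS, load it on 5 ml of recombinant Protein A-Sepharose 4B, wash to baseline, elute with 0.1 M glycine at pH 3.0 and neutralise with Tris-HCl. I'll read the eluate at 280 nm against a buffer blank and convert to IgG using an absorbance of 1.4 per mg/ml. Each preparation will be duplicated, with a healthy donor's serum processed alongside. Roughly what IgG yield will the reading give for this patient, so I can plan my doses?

Reading a Protein A eluate as IgG assumes that little else binds. That is roughly true of normal serum, where IgG greatly outweighs IgM and IgA. However, Protein A also has a separate binding site for the variable region of VH3-family heavy chains, whatever their class, and ordinary recombinant Protein A retains it. IGHV3-23 antibodies typically bind this site, and pentameric IgM does so with high avidity. This serum contains six times as much of such an IgM as it does IgG.

The paraprotein should therefore survive the wash and largely elute with the IgG at pH 3.0. Only about 1 mg would need to come through to inflate the reading by a fifth, and 30 mg is being loaded. Somatic mutation can abolish binding in an individual clone, but that is the less likely case. Limited capacity is also unlikely to help much: 5 ml of resin holds roughly 100 mg of IgG or more, and although IgM enters the pores less readily, 4% agarose is fairly open.

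The true IgG recovery should be roughly 4 to 4.5 mg, allowing for handling losses and poorly bound IgG3. IgM absorbs about 1.2 per mg/ml, so recovering 20 to 30 mg would add roughly 17 to 26 mg of apparent IgG. Duplicates would agree, and the healthy serum would look normal.

The reading will thus probably indicate roughly 20 to 30 mg, of which only about 4 mg is IgG. Doses based on it would contain around five to seven times less IgG than intended, along with a large amount of IgM that could have its own antiphospholipid activity. Doses should be planned on about 4 mg per ml of serum. Purification on Protein G or an IgG Fc-specific resin, applied to all sera, avoids the problem, with an IgG-specific assay and an IgM check to confirm the product.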